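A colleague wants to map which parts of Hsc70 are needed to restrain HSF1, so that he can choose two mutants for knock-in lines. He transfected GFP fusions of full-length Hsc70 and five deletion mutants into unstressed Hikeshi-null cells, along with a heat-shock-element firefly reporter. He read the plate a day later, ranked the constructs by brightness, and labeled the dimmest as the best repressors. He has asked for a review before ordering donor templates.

Hold the order. Without Hikeshi, overexpressed Hsc70 stays mostly outside the nucleus, away from HSF1, and can increase luminescence, possibly by stabilizing cytoplasmic luciferase. Your dimmest mutants could simply be the worst chaperones for the reporter enzyme. Rebuild the whole panel with a classical nuclear localization signal, confirm nuclear entry by imaging, and titrate against the untargeted versions. Divide each reading by that from the same firefly enzyme expressed constitutively in matched wells. Choose mutants from that new ranking, once endogenous HSF1 target transcripts agree with it.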